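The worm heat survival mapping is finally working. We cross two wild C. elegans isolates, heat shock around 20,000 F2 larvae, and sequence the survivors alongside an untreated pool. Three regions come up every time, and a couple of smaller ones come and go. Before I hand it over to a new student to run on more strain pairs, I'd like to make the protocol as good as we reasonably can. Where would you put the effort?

I'd put most of the effort into independent replication and consistent selection strength. Your smaller peaks may well be real loci near the detection limit, and both changes will help settle that.

1. Calibrate the dose for every strain pair. Run a time course on both parents and the F2, and aim for a fixed survival, around 10%, since the same exposure will kill very differently across crosses.

2. Standardise stage and heating. Synchronise tightly, keep density and feeding constant, and use a water bath with a logger in a dummy sample. Otherwise you may map developmental rate.

3. Run three or four independent crosses, each with its own control split off just before heating. Include both cross directions to expose maternal or mitochondrial effects, remembering that expected X frequencies will differ.

4. Collect survivors cleanly. Use a fixed recovery period and let them crawl away from the dead, whose DNA dilutes the signal. Harvest controls at a matching stage.

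5. Fix the analysis in one script. Aim for 50 to 100x per pool, mask hyperdivergent regions, and always compare against the control, since incompatibilities such as peel-1/zeel-1 skew frequencies without heat.

6. Try two extra generations of unselected intercrossing before heating, with large populations and plenty of males to limit selfing. Recombination narrows peaks and can reveal loci by separating linked alleles whose opposite effects cancel. The gain varies and may not hold in worms, so check against F2s from your current pair, and adopt it only if you get more reproducible peaks.

Have the student repeat your current cross first, with recovery of the three reliable peaks as the test. Freeze spare pellets from every run so that borderline results can be resequenced.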